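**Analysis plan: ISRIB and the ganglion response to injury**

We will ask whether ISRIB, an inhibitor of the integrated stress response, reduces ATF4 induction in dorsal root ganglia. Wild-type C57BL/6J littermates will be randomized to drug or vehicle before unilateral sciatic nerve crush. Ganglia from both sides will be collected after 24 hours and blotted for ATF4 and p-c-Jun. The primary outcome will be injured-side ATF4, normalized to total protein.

Vehicle-treated littermates will serve as the reference. Littermate controls can mislead in ATF4 studies when they carry a floxed allele that impairs expression by itself, as MGI:4360510 does in some mice without Cre. Every animal here has an unmodified Atf4 gene, so that problem cannot arise and no additional genotype is required. The vehicle group represents normal induction, and p-c-Jun will document the injury. We will compare normalized ATF4 between treatments, with the mouse as the unit and litter as a blocking factor, and report the difference with its 95% confidence interval.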